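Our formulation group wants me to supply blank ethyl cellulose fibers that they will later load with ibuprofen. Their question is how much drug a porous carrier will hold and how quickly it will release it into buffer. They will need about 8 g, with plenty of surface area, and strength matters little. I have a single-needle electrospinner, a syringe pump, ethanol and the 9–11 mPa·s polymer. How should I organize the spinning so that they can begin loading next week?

Feed rate will decide whether they get the carrier they want. My habitual 1 mL/h would take days and produce solid, beaded fibers. Spinning downward at 150 mL/h gives porous ones with almost triple the surface area, at around 4 g per ten minutes. They're thicker, roughly 6 μm against 3.5 μm, somewhat weaker and no more even in width, all of which we can live with.

I'll dissolve 20 g of polymer in 64 g of ethanol and 16 g of water. In the fume hood, at about 25 °C and 40% humidity, I'll aim a 22 G needle down at a collector 20 cm beneath it and apply 15 kV. Direction matters, because a horizontal jet at that rate leaves only the beginnings of pores.

Next come three ten-minute runs, at 1, 30 and 150 mL/h. The jet can misbehave from about 10 to 30 mL/h, and I should expect to lose half the polymer in the second run. I mustn't take that for the upper limit. The third run needs 25 mL of solution and an eye on the pump in case it stalls. Afterward I'll dry and weigh each deposit and inspect it by microscope. Drug capacity and release will still need their own measurements.

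Why would feeding faster calm the jet? That hasn't been worked out. The cone visibly pulls back into the needle and broadens at its tip at 100–150 mL/h, and gravity might contribute to that reshaping. The pores probably arise through evaporation and phase separation.

I can decide without the mechanism. If the fast jet holds and leaves separate, bead-free fibers at about 80% recovery, I'll attempt a longer run to reach 8 g. If the deposit comes out wet or merged, I'll check my mixture and try 100 mL/h. Should that also fail, I'll spin slowly and tell the group to expect solid carriers.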